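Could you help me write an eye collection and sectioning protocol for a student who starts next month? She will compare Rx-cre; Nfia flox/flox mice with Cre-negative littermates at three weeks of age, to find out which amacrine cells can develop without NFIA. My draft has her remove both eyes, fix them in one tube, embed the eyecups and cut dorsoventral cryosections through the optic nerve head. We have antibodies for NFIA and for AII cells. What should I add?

The most important addition is a record of which side is nasal. In this cross, Rx-cre clears NFIA entirely from large portions of nasal retina, while other regions keep a thin scattering of positive cells. The sections in your draft miss nasal retina. Most AII cells will be gone from them, but the few left in partly depleted tissue still contain NFIA, and she could mistake those for cells that developed without it.

She may ask why deletion favors the nasal side. That is unexplained, and the pattern is known from one colony, which is why step 4 checks yours. The leftover AII cells probably keep their NFIA because they escaped recombination. None of the steps depends on settling either explanation.

1. Mark the nasal side before removing each eye. Keep left and right eyes in separate labeled tubes, and preserve the mark as a notch during dissection.
2. Prepare the first knockout and littermate retinas as oriented wholemounts.
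3. Co-stain for NFIA and your AII marker. AII cells normally express NFIA at this age, so they can reveal incomplete deletion.
4. Measure the density of double-positive cells in nasal, dorsal and ventral fields. Divide each knockout density by the control density for the same region. Higher dorsal and ventral ratios mean that central dorsoventral sections miss your best-deleted tissue.
5. In that case, first try counting nasal retina separately, in wholemounts or nasotemporal sections, against controls at matching positions. A gain over pooled counts isn't established. If deletion is uniform, any consistently matched plane will do.
6. Select fields by absence of NFIA, never by absence of AII cells, which is the outcome being measured.
7. Check remaining cells for NFIA before interpreting them. Even a negative AII cell would not prove development without the gene, because these cells persist when Nfia is deleted after they form.

Put the nasal mark at the top of her checklist, and have her finish step 4 before she embeds any eyes.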